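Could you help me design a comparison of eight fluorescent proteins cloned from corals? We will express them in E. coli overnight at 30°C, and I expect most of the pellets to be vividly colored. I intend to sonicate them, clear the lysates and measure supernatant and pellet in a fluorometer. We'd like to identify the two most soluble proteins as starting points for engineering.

The main change I suggest is to extract with the mild detergent B-PER and leave out sonication. Vivid cells can contain mostly insoluble protein, and practical experience is that sonicating can shift aggregates into the supernatant, flattering a poor candidate. Detergent is a reasonable default, though its superiority isn't established.

Start with replicate cultures of all eight, plus empty vector and soluble mEGFP. Keep their temperature, maturation time and freezing history alike.

Because this effect is not consistent across laboratories, test it on your coral proteins before ranking them. Divide cultures of three candidates and mEGFP in two, using sonication for one portion and B-PER for the other, with identical spins.

For detergent extraction, weigh the wet cells and add 4 mL per gram. Vortex gently until no clumps remain, then rock for 15 minutes. Reserve a little whole lysate and centrifuge the rest for 10 minutes at more than 20,000 × g. Remove the supernatant and resuspend the pellet in an equal volume of B-PER.

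Dilute into the fluorometer's linear range and subtract the empty-vector background. The extracted fraction is the supernatant signal divided by the sum of supernatant and pellet signals, and that sum should roughly equal the reserved lysate's signal. If much of the mEGFP stays in the pellet, suspect intact cells and freeze and thaw all samples. Also compare fractions by SDS-PAGE, since the fluorometer cannot see dark, misfolded protein.

Matching results from the divided cultures let you use either lysis method. If sonication raises a candidate's fraction, put both supernatants through size-exclusion chromatography. A surplus of fluorescent aggregates argues for B-PER, but a surplus at the normal size suggests that B-PER is missing soluble protein.

Then rank all eight provisionally, calling differences within replicate variation ties. Extraction cannot establish that a protein is monomeric, so confirm your two leaders by size exclusion before engineering them.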